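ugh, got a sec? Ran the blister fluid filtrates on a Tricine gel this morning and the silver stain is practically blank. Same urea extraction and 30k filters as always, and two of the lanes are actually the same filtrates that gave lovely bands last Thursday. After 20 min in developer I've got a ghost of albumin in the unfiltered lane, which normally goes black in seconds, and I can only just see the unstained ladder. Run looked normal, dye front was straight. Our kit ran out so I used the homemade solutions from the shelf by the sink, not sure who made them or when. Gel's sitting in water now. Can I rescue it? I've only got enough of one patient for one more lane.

Yes, probably. With the ladder and albumin faint too, this is the stain, and your proteins should still be there. My bet is dead or missing formaldehyde in the developer, followed by bad silver or sensitiser.

1. Photograph the gel and save that last patient aliquot.
2. Make fresh developer with 2% sodium carbonate and 0.04% formaldehyde (about 100 µL of 37% stock per 100 mL). Try it on a cut-off ladder lane. If bands appear within five to ten minutes, develop the rest and stop in 5% acetic acid.
3. Otherwise, restain with everything fresh or a borrowed kit. Clear the old silver in freshly mixed, equal volumes of 30 mM potassium ferricyanide and 100 mM sodium thiosulfate, then wash until the yellow has completely gone. Keep acid away from this mixture.
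4. Refix for 30 minutes in 40% methanol with 10% acetic acid, and wash well. Give it one minute in 0.02% thiosulfate, rinse, then 20 minutes in 0.1% silver nitrate. Rinse twice for 30 seconds and develop. Use ultrapure water throughout.

Do it today, as small peptides can leach out in water. Thursday's filtrates are your check: if the ladder returns but their bands don't, the peptides have probably washed out. Then rerun, fixing in 5% glutaraldehyde if you don't need MS, and prove the stain on spare filtrate before using that patient's last lane.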